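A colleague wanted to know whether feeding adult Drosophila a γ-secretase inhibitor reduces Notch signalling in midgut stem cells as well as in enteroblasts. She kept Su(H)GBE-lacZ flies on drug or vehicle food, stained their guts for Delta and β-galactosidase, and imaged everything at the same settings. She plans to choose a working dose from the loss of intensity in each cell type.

This design could wrongly suggest that stem cells ignore the drug. Their normal Notch activity is too weak for Su(H)GBE-lacZ, so the reading has nowhere to fall. She should feed E(spl)mβ-lacZ flies instead, because that reporter reveals dim stem cells alongside much brighter enteroblasts. She can then classify progenitors by Delta and compare doses after subtracting reporter-free background. Knocking down Notch by RNAi in adults should erase the dim signal, confirming its source and showing what strong inhibition looks like. Support for this reporter is qualitative, so percentage dimming cannot be read as percentage inhibition.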